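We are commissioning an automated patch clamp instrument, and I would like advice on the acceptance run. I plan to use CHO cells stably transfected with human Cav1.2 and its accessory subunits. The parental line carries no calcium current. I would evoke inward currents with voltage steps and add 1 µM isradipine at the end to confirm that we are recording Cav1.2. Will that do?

Yes. A lone dihydropyridine can mislead when you infer the channel behind an intact tissue's spontaneous activity, as in isolated mouse renal pelvis, where 1 µM isradipine silences Ca²⁺ waves that largely persist in 1 µM nicardipine. Here the parental cells lack calcium current, so your construct defines the channel, and the instrument reads its current directly.

Obtain a stable baseline, add isradipine, and compare the fall in peak current with time-matched vehicle wells to allow for rundown. Accept clear inhibition as confirmation, and run the test with isradipine as your only blocker.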